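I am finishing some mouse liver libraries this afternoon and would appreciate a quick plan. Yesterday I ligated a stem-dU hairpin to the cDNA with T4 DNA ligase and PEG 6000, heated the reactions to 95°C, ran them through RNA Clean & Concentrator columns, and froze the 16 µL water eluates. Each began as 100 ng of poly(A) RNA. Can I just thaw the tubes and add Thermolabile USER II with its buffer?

Yes, digest them in those tubes. USER II cuts ligated hairpins poorly when they are still sitting in the heat-inactivated ligase and PEG reaction. Yours have already been through a column and are in water, so that concern does not apply, and another cleanup before digestion would only waste cDNA.

Add 2 µL of 10× CutSmart and 2 µL of enzyme (1 U/µL) to each eluate, and leave them at 37°C for 15 minutes. Then do the normal post-digestion column to remove adapter fragments and proceed to PCR.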